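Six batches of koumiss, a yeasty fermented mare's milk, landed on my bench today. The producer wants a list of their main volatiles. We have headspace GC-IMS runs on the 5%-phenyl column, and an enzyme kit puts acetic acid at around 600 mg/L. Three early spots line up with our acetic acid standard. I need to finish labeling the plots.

These spots arise as eluting compounds form ions, often several each. Ethyl acetate and diacetyl can together imitate three acid spots, while the acid can stay invisible even at 700 mg/L. Some labs resolve all three compounds, so I'll check ours with separate standards. I'll also run a low-yeast fermented milk containing at least as much acetic acid. If it lacks the spots, I'll tentatively relabel those matching the aroma standards and report the acid from the kit. Should diacetyl overlap the acid, I'll try a drift tube near 120 °C or a polar column.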